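Neutrophils carry granules full of the enzyme myeloperoxidase, and some blood analysers identify them by staining it. Even gentle isolation makes these white cells release some enzyme, so the machine files the paler ones as monocytes. They are still in the tube, and a stained slide reveals them. In general, a cell that loses its identifying signal can be assigned to another class without disappearing from the total.

**Exercise**

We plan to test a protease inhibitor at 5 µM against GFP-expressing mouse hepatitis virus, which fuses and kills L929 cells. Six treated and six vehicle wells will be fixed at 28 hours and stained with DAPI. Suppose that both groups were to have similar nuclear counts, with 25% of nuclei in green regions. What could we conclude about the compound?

**Solution**

We could not conclude that it is inactive. GFP corresponds to the enzyme, and "uninfected" to the monocyte category. The mechanism differs, since the signal here is lost through cell death, which rapidly follows the GFP peak at about 20–24 hours. Gentler handling would not prevent it.

Vehicle wells, where infection is most advanced, probably lose most. If they were really 50% infected, with half of that dark, while treated wells were 25% infected and all bright, a halving of infection would be hidden. Similar nuclear counts cannot exclude this.

Dying syncytia can stay attached after losing GFP, so they must be detected independently. Group closely spaced nuclei in the DAPI images, and validate the distance and size cutoffs against hand-marked syncytia and equally dense uninfected wells. Report syncytium count and area with GFP area and cell number. An effective compound should reduce both syncytia and green area, or reveal its benefit in the syncytia where vehicle wells have faded, while preserving cell number.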